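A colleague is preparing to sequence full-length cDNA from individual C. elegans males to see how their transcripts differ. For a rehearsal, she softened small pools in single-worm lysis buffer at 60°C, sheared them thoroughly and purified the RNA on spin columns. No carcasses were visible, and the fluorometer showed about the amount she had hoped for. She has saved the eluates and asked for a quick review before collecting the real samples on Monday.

The rehearsal shows that she recovers RNA, but says nothing about its length. The step to change is the softening. Warm incubation with detergent and proteinase K can leave RNA substantially degraded at an ordinary yield, however well the sample is sheared and cleaned afterward. Her cDNA could then be truncated to differing degrees, creating apparent differences between males.

She should remove that step and let a bead mill break the cuticle, which recovers a similar amount. As a starting point, washed worms go directly into 350 µL RLT with 1% beta-mercaptoethanol and a 5 mm steel bead. She should mill at once for 2 minutes at 20–30 Hz, reverse the rack and repeat. After a 3-minute full-speed spin, the supernatant receives one volume of 70% ethanol and goes onto an RNeasy column.

Before Monday, she should prepare three pools of about 30 males this way and examine them beside her saved eluates by capillary electrophoresis, seeking an RNA Quality Number of 8 or better. Integrity is less well established for single animals, so each male's cDNA size and gene-body coverage will still need inspection.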